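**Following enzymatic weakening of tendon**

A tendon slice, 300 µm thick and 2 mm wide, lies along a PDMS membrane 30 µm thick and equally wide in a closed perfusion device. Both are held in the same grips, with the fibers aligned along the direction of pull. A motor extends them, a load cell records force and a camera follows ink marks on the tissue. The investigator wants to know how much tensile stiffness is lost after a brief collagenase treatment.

Begin by asking which component carries the load. Layers stretched together share it in proportion to modulus times cross-sectional area. When a soft epithelium grows in a PDMS chip, the polymer can dominate so completely that removing the cells leaves static stretch apparently unchanged. Recoil time, compared with a cell-free baseline, may then reveal the tissue through its damping. Findings on that approach are inconsistent, and it should be checked with intact and stripped devices before use.

Here the specimen is tendon, ten times thicker than its support. Its modulus along the fibers is typically hundreds of megapascals, against roughly one or two for PDMS. The tissue dominates the force, and an ordinary static tensile test is appropriate.

1. Record force against strain for the membrane alone, at the working temperature.
2. Measure the slice's width and thickness, mount it in buffer and apply a small preload to define its starting length.
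3. Precondition it with about ten gentle cycles, until successive curves agree.
4. Extend it in small steps to about 2–3% strain. Let the force settle at each step, using the same waiting time throughout.
5. Calculate strain from the ink marks as ε = (L − L₀)/L₀, since grip travel can include slippage.
6. Calculate tissue stress as σ = (F_total − F_membrane)/A, where A is the slice's initial cross-section. Fit the slope over a fixed, nearly linear strain interval.
7. Apply collagenase, rinse and repeat with the same settings. Take control slices through the same sequence in buffer alone.
8. Report the fractional loss, 1 − slope_after/slope_before, with its variation among slices and the corresponding control value.

A loss clearly greater than that of the controls can be read directly as softening of the tendon.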